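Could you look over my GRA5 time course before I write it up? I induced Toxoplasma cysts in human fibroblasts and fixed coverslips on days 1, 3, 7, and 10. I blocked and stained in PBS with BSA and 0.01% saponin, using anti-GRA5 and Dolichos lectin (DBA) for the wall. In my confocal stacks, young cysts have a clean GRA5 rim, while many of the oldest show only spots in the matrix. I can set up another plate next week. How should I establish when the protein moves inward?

Keeping saponin in every buffer is the usual approach, but it can create the movement you describe. Detergent sensitivity changes as cysts mature, so even 0.01% saponin can strip GRA5 from old cysts while largely sparing young ones. Identical staining therefore does not make ages comparable. First test whether the protein moves at all, using three coverslips per age.

1. Fix all three in 4% paraformaldehyde for 10 minutes and quench with 0.1 M glycine.
2. Give the first a single 10-minute pulse of 0.01% saponin. Wash it out and use no detergent in any blocking, antibody, lectin, or wash buffer. This is your decisive coverslip for membrane localization.
3. Block the second with 0.01% saponin for 30 minutes at room temperature and keep saponin throughout staining. The pulse leaves walls unstained by DBA on days 1 to 3, and this treatment reveals them on days 2 and 3.
4. Handle the third like the second, substituting 0.2% Triton X-100. It reveals the day-1 wall and provides an extraction control, but weakens even young GRA5 rims.
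5. Find cysts by transmitted light and confirm them with a bradyzoite marker. Choosing by DBA would exclude young pulsed cysts.
6. For each age and treatment, divide cysts with peripheral GRA5 by cysts imaged.
7. Where DBA is visible, mask the widest plane, measure concentric one-pixel layers, subtract background, and scale each channel to its maximum. A peak at or just outside DBA suggests wall or membrane, which confocal imaging cannot cleanly separate.

If old cysts keep their rims after the pulse but lose them in continuous saponin, suspect extraction. Your spots could be displaced or newly accessible protein, so a dark interior after pulsing does not prove absence. The evidence for these conditions is limited to one strain in fibroblasts, so pilot your youngest and oldest ages first.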